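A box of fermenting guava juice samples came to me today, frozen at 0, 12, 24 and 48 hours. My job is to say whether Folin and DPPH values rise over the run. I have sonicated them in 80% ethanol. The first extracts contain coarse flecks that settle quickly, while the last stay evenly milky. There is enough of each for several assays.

The solids change along the series, and that worries me. Sonication may leave a different share of reactive material on them at each time, so clearing the extracts could distort the very trend I am after. Folin could fall short by up to about a third, and DPPH probably by much less. Our fastest centrifuge would discard that material too.

I will mix before every pipetting step, react the cloudy aliquots fully, and use 0.22 μm Nylon 66 filters only just before reading. Staggered starts will equalise the timing, and standards and blanks will follow the same route. For Folin, I will take blank-corrected absorbance at 760 nm, subtract the intercept, divide by the gallic acid slope and multiply by the dilution.

Support for this is limited, so my 0 and 48 hour extracts get both orders, with percentage loss calculated as 100 × (1 − prefiltered / postfiltered). Comparing filtered and unfiltered reacted standards will show whether nylon takes up DPPH. Guava is rich in ascorbate, so I will avoid calling the whole response phenolic.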